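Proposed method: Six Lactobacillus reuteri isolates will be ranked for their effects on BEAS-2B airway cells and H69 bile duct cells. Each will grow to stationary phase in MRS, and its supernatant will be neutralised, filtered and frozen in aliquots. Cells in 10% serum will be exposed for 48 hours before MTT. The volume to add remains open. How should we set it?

Reviewer's comments: Your test material comes in a carrier, so raising one raises both. Given enough dose and time, incidental harm gets credited to the intended action. Some direct activators of the energy sensor AMPK illustrate this: in excess, they weaken respiration and trip the sensor indirectly, although the cells look well.

Here excess MRS would make all six isolates seem harmful to airway cells and obscure their ranking. Broth alone can halve the BEAS-2B signal near 3% at 24 hours, a tenth of the H69 figure, and below 2% at 48 hours. Neither borrowing an H69 dose nor normalising to damaged controls will work.

1. Expose each line for the full 48 hours to uninoculated, pH-matched MRS, in twofold steps from 4% to 0.0625%.
2. Keep only concentrations leaving both at least 90% viable, going lower if necessary.
3. Within that range, rank isolates by supernatant viability divided by matched broth viability.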